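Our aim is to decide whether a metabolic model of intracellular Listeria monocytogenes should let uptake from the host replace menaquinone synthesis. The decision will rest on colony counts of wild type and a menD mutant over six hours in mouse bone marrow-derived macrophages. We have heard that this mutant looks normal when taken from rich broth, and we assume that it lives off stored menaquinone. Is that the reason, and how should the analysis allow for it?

Carryover sufficient for a few doublings is the likely reason, although it remains possible that overnight limitation simply leaves cells unfit. The behavior itself is established. The mutant multiplies normally in these macrophages for several hours after rich broth, and is impaired after growth with limiting menaquinone. A model fitted to the broth inoculum alone could therefore acquire a host supply for which there is no good evidence, and wrongly predict that the synthesis genes are dispensable. Limited cells will be included from the outset.

1. We will grow each strain overnight in rich broth, in minimal medium with ample menaquinone, and in minimal medium with 25 ng/ml menaquinone. The supplement cannot be omitted, since the mutant will not grow in minimal medium without it.

2. We will infect macrophages with equal viable counts from all six cultures, confirming the doses by plating.

3. Each infection will be run with and without 50 μg/ml menaquinone supplied to the infected cells.

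4. We will count intracellular bacteria after entry and at six hours, and calculate doublings as log2(final count / post-entry count). Limited mutants invade slightly less well, so using the input dose as the baseline would understate their replication.

5. We will compare mutant with wild type within each preculture and supplement condition, keeping the precultures separate in the analysis.

6. If the mutant also fails after ample menaquinone, or the add-back has no effect, we will postpone fitting and examine the medium, starvation damage, menaquinone delivery and the possibility of a missing pathway intermediate.

7. If only the limited mutant fails and the add-back rescues it, we will record a requirement that depends on prior supply. The model will then retain the need for synthesis, and host uptake will not be allowed to replace it in unsupplemented macrophages.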